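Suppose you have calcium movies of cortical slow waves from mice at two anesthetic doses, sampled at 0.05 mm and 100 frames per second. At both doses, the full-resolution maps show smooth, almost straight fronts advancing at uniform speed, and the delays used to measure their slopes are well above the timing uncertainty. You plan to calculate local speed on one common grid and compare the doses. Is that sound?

Most people would start by taking the inverse of the arrival-time gradient, and we can derive whether that suffices.

A straight front moving at constant speed c in direction θ reaches position (x, y) at

T = T₀ + (x cos θ + y sin θ)/c.

Sites separated by h therefore differ in arrival time by h cos θ/c along x and h sin θ/c along y. Dividing by h gives the slopes cos θ/c and sin θ/c, so

v = 1/√((∂T/∂x)² + (∂T/∂y)²) = c.

The spacing has dropped out. This required a gradient that is the same everywhere, and delays large enough to measure reliably.

Without those properties, the estimate can depend on h. In calcium imaging of anesthetized mice, widening the spacing can even reverse which condition looks faster. Straight fronts seen only on a coarse grid would not exclude that, since coarsening can itself raise planarity.

Your fronts, however, are straight and steady at full resolution, with well-resolved delays at both doses. The derivation applies, so compare the doses on your common grid as planned.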